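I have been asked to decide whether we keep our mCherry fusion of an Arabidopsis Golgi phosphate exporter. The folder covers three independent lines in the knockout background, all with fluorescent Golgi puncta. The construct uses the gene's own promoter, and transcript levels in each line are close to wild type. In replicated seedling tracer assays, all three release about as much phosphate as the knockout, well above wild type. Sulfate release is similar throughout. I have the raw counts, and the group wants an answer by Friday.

I should report that this fusion fails to complement the efflux defect and recommend rebuilding it.

High efflux can mislead when a Golgi transporter is strongly overexpressed. A small share of the protein can then reach the plasma membrane, where it probably releases solute, so that an active construct resembles the knockout. These lines, however, use the native promoter and have roughly wild-type transcript levels. There is no large excess to blame, and the ordinary comparison with wild type and knockout answers the question.

First, I will confirm from the bench records that all genotypes were loaded together, washed cold and sampled at the same times in medium containing unlabeled phosphate.

Second, I will recalculate fractional efflux for each sample as medium counts divided by the sum of medium and tissue counts. That keeps differences in seedling size or tracer uptake from passing for differences in release.

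Third, I will compare each line with both controls from the same run, showing the biological replicates and a confidence interval for each difference. I will keep the three lines separate, since their agreement makes an unlucky insertion site improbable. The intervals will show how much partial rescue the data still allow.

Fourth, I will plot sulfate release alongside. Its similarity across genotypes argues against damaged or generally leaky seedlings.

Fifth, I will check the construct's sequencing record for a cloning error. If it is clean, interference from the tag is a reasonable suspect, although these data do not prove that. Fluorescent puncta show that protein is made and say little about whether it transports.

Provided the recalculation agrees with the summary, Friday's note will advise against using this fusion as a functional reporter. I will propose moving the tag and including an untagged copy as a positive control, with the same promoter for both. The present verdict needs no further experiments.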